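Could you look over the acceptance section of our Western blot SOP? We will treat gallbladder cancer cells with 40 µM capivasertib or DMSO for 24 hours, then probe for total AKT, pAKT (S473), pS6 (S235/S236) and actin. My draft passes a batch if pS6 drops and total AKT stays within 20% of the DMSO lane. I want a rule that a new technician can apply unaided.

A full day at 40 µM is an exposure at which capivasertib lowers the total AKT signal in gallbladder cancer cells. It also lowers pS6 and raises pAKT, without significant viability loss. Your 20% window could therefore make a technician discard the very batches that worked.

Before issuing the SOP, run about three independent pilots at that dose and time, with viability measured alongside. Add pPRAS40 or pGSK3β to the panel, because these are direct AKT substrates and S6 also answers to other signals. For each target, calculate:

Fold change = (band/actin with drug) / (band/actin with DMSO).

Take your numerical limits and the expected direction of pAKT from those runs. Do not let pAKT/total AKT decide a batch, since a fading denominator raises it unaided. Have technicians record "lower AKT signal" unless a second antibody, binding away from the phosphorylation sites, confirms protein loss.

Delete the 20% window and trial this wording: "Accept when actin is even and pS6 is below matched DMSO, with a confirming fall in pPRAS40 or pGSK3β. Total AKT may be lower or unchanged."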